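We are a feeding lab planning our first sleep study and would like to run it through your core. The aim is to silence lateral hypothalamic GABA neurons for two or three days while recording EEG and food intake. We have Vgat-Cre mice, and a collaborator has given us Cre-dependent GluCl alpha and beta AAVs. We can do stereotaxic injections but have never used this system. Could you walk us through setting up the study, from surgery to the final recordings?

I'd run a pilot of three or four mice per group to settle the dose, then a vehicle and ivermectin crossover, allowing about ten weeks per cohort. Plan on eight to ten GluCl mice and as many Vgat-Cre littermates with only the beta virus, which forms no functional channel, since ivermectin can affect behaviour itself. Ask your collaborator which GluCl version you have, because the optimised one needs less drug.

Mix the alpha and beta viruses at equal titres, as each cell needs both. Inject about 200 to 300 nl per side at 50 to 100 nl per minute, starting around 1.3 mm behind bregma, 1.0 mm lateral and 5.1 mm below the skull, and wait ten minutes before withdrawing. Fit frontal and parietal EEG screws and neck EMG wires in the same surgery. Allow four weeks for expression, using the last for habituation to the tether, feeder and injections.

In the pilot, start at 5 mg/kg ivermectin i.p. The window appears narrow: 2.5 may do nothing, while 10 can by itself increase waking and reduce NREM and REM, which could mask your effect. It may differ in your mice, so record controls for 24 hours before and at least 48 hours after dosing, and reject any dose that shifts their sleep. Ivermectin is poorly soluble in water, so agree a vehicle, commonly based on propylene glycol, with your vet. Expect onset over hours and effects lasting days, so one dose may cover your window. Avoid daily dosing, because it accumulates. Confirm silencing in slices if you can, and at your chosen dose with Fos and a cell marker on day two. Check coexpression first if nothing happens.

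For the main study, record two baseline days, inject at a fixed clock time, and continue for about a week to capture recovery. Counterbalance the order, leaving at least two weeks between doses. Compare the change from vehicle to ivermectin between groups, separately for each day's light and dark phases. Finish with histology for both tags, checking for spread into the zona incerta.

Expect less eating and possibly less waking. Weigh the mice daily, and agree a weight loss limit and rescue diet beforehand. Synchronise a pellet dispenser with the EEG, and add pair-fed controls if intake falls, because undereating alters sleep and can trigger torpor. If coexpression proves poor, hM4Di with ligand in the drinking water needs only one virus, though dosing then depends on how much they drink.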